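Dark spots appear in fluorescent gelatin where cells digest it, both underneath them and farther away, the latter probably through enzyme shed in vesicles. Distant digestion can change far more than local digestion, so a total understates it.

Likewise, a resistance gene can spare a virus-infected plant most of its yellowing but little of its leaf curling. A single severity score, dominated by curling, then undersells the gene. Each summary buries one component under another.

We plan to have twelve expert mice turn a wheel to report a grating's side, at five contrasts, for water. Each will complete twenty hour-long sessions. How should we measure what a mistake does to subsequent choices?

An hour of choices can mix behavioural states, and any effect belonging to one part of a mixture fades when the rest differs.

| Role | Gelatin | Plant | Mouse |
|---|---|---|---|
| Effect sought | Distant spots | Less yellowing | Engaged response to errors |
| Mask | Local spots | Curling | Disengaged, one-sided runs |

Here the mask actively opposes switching and supplies many of an expert's errors, so pooling can turn switching into repetition.

Make a hidden-state choice model (GLM-HMM) the primary analysis. Compare one to four states on held-out sessions, assign trials above 0.8 posterior probability, and fit history weights separately for engaged and disengaged trials. Flat positive error weights, or repetition rising with consecutive errors, signal contamination. Since states, unlike spots, are inferred from the outcome itself, test any switching against simulated state-changing mice without history effects.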